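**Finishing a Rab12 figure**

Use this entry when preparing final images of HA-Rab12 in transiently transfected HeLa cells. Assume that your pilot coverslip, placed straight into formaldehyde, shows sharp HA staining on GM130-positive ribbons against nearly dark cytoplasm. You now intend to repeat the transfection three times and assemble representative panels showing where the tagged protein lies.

1. **Keep fixing directly.** Your pilot already resolves Rab12 on marker-positive membranes.
2. **Omit digitonin pre-extraction.** It is meant for overexpressed Rab12 that looks diffuse, most plausibly from free protein swamping the Golgi signal. Your cytoplasm is dark, so there is no haze to clear.
3. **Include GM130 and untransfected cells each time.** Rab12 staining is not consistent between laboratories, and these controls verify its position and specificity in yours.
4. **Match the pilot's DNA amount and timing.** This keeps expression comparable. Collect the final panels with the existing protocol.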